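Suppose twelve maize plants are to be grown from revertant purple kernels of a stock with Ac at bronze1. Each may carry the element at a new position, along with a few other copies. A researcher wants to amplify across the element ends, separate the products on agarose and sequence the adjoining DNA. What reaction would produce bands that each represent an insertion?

A hasty design would assume that a degenerate primer must swamp the gel with maize repeats, and would add ligation or nesting to prevent it. In fact, the following reaction gives discrete, true junctions without either expense.

1. A junction has one known side. Point a primer outward from Ac, make it able to anneal at 72°C, and add a 19-base 5' tail.
2. The unknown side needs a primer that can bind in many places. Build this walker from the same tail, ten degenerate bases and a six-base palindrome at the 3' end. Different palindromes favor different sites, so try several in separate tubes.
3. Combine 30–40 ng DNA with 0.2 µM Ac primer and 0.3–0.5 µM walker. Run about 20 cycles annealing at 72°C. Strands running from Ac into its flanks accumulate linearly.
4. Lower annealing to 55–65°C for one to three cycles. The walker can now copy those strands back, making molecules with tail sequence at both ends.
5. One primer can therefore amplify them. Dilute 20- to 30-fold into a reaction containing 0.4 µM tail primer and run 23–29 cycles, annealing and extending at 70–72°C. Band length reflects the distance from the Ac primer to a walker site.

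Molecules with a walker at each end also carry the tail, yet they do not dominate. The likely reason is that few walker molecules fit any one site, and background needs this inefficient event twice while a junction needs it once. Enrichment of the multicopy target in step 3 could instead be the main reason. Take care over both the Ac primer and the cooler cycles. How many insertions escape detection is unknown, so the bands are not a full count.

Finally, a junction of this kind needs both primers, so run each alone in round one and reamplify those tubes too. Accept faint smears. If the walker gives bands alone, first try fewer cool cycles or a different walker. If the Ac primer does, clone and sequence them before redesigning, since they may come from mispriming or nearby inverted copies. If only the pair does, clone and sequence a few, verify Ac sequence between primer and flank, and run all twelve plants this way.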